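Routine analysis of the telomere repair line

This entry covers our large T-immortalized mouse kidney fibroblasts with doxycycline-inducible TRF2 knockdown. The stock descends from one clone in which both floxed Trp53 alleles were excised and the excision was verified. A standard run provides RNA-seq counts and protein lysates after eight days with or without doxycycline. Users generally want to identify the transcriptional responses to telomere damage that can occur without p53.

1. Read the stock's genotype before interpreting the counts. Where large T is the only block on p53, prolonged uncapping can still induce p53 targets, so responses cannot be assumed to occur without it. This clone has both alleles excised, which removes that concern. Proceed with the standard analysis.

2. Blot for TRF2 and RAP1. Both should decline, and a poor knockdown would make an unchanged transcript uninformative.

3. Compare induced with uninduced cultures, including batch in the model and controlling the false discovery rate. Check hits against a doxycycline-treated control hairpin, because the drug can alter expression by itself.

4. Accept a flat p53 target set without troubleshooting. More damage cannot activate a protein that the cells no longer encode.

5. Report knockdown-specific changes as occurring without p53. This includes any increase in Cdkn1a, which has other regulators. No additional p53 depletion is required, because the verified excision already supports the claim.

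6. State the excision in the methods, so that readers can see what the interpretation rests on.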